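Dear student,

A root bacterium that yields few marked colonies is easily dismissed as a poor competitor. Yet some wild Rhizobium strains shed their marker plasmid while growing without antibiotic, and their descendants go uncounted. Whenever a count follows many generations, it measures how well the label was kept, too. Now to your plan.

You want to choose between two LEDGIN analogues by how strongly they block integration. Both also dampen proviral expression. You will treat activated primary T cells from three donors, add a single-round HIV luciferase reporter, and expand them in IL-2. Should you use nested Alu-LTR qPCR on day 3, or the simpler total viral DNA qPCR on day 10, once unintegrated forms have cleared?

Ten days allows several divisions, and groups that keep their label unequally drift apart however they began. Your provirus corresponds to the plasmid, and your vehicle culture to the unstable strain. The match is imperfect, since a provirus stays in its cell. Instead, T cells expressing even a single-round reporter appear to be outgrown, while those with silent proviruses persist. Retyping colonies can recover the missing bacteria, but no assay recovers descendants that were never born. Your control will shrink, and the better silencer could look like the worse inhibitor.

Take the early harvest, because waiting can flatten or invert both curves. On day 3, normalize Alu-LTR copies to a single-copy gene and express each dose relative to vehicle. Choose your analogue from those curves. Then assay the same cultures around day 7 and divide late copies per cell by early ones. If that ratio climbs with dose, treat the late counts as surviving proviruses and keep them out of your ranking.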